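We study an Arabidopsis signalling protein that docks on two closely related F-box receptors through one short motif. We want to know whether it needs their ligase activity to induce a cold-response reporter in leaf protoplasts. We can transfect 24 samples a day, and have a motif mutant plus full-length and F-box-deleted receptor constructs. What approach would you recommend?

Notice that the constructs on hand offer two ways of closing the same door. When a binding site is either missing or plugged, other proteins that use it can be locked out along with the one you had in mind. Matching results are then much less informative than they seem.

In your protoplasts, the mutant lacks the site and the shortened receptor plugs it. Both could stop induction by excluding, say, a transcriptional partner, leaving you with a false ligase requirement. A harmless full-length construct is no guarantee, as it may not occupy the site equally. I'm extrapolating from HIV-1 Vpu and β-TrCP, on which labs disagree, so regard this as something to test in plants.

Use those constructs only to claim motif dependence. For the ligase, obtain plants null for both receptors, if viable, because activity in a partly silenced line wouldn't prove independence. Prepare protoplasts from normal and double-null leaves, and restore a full-length receptor in a portion of the latter. Give all three groups wild-type protein, motif mutant or empty vector, making nine conditions, and normalise within each group to empty vector. The result that supports a ligase requirement is wild-type induction falling to the mutant's level in the double null and recovering with the receptor.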